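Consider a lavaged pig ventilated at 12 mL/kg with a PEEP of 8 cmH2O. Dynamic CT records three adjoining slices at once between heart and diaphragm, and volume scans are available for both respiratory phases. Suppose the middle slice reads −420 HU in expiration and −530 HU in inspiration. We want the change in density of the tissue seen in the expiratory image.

First find which way density slopes locally, because that determines the sign of the error. After consistently excluding large vessels and bronchi, regress the dynamic inspiratory means on position z, increasing cranially. Near the plane, I(z) = I(0) + gz. In pigs, g is typically around +3 HU/mm, meaning denser lung towards the hila.

The original tissue starts at z = 0 with density E. Inspiration carries it to z = −d, where d is the mean caudal displacement from a visually checked deformable registration of the volumes. Its density there is I(0) − gd. The scanner, however, reports I(0) − E. It follows that:

Tissue change = I(0) − gd − E = observed change − gd.

Taking g = 3 HU/mm and d = 4.5 mm turns −110 HU into about −124 HU. Simple subtraction misses part of the fall because denser tissue has replaced the original.

The gradient is not found consistently across laboratories, and the correction awaits direct validation. Use your own g, and compare tracked with fixed-plane changes in the volumes.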